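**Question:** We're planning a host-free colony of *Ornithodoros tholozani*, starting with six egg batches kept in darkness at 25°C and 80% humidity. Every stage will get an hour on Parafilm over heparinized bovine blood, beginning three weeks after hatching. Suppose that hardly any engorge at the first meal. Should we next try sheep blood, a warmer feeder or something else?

**Best answer:** Notice that you'd be asking the smallest animals in the colony to use the same equipment as the largest. When food lies behind a barrier, an animal has to be able to get through it. One that can't will look as though it dislikes the meal, and improving the meal won't help.

Your barrier is the Parafilm, and the larvae are probably too small to attach and feed through it. You could work through several bloods and temperatures, get few nymphs from any, and wrongly decide that this stage needs a live rat.

Although *O. tholozani* larvae don't readily feed through membranes, they survive and engorge when immersed in blood, so try that next. At 14–32 days after hatching, put five into 100 µL of heparinized bovine blood in a 1.5 mL conical tube. The blood should be at most a week old and PCR-negative for *Borrelia*. Leave the tube overnight in a 35°C water bath. The best duration isn't known, so begin with a few tubes and note the hours.

In the morning, remove the blood, wash the larvae three times with phosphate-buffered saline and dry them on tissue. Give each engorged larva its own ventilated tube in your incubator, and offer the rest another meal a week later.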